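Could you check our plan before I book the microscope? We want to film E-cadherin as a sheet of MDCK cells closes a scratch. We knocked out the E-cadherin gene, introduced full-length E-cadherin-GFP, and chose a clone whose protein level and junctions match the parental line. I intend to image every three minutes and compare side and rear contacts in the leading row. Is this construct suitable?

Yes, use the full-length fusion. Trouble arises when a tagged cadherin is overexpressed on top of the native protein, where surplus tails can halt migration, probably by competing for catenins. That calls for a reporter lacking both the tail and repeats EC2–EC4. Your fusion replaces the native protein at its normal level, so there is no surplus. It must also do E-cadherin's job, which requires both adhesion and catenin binding. Film as planned, subtract background, and compare mean intensity at side and rear contacts, with a parental scratch as your routine control.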